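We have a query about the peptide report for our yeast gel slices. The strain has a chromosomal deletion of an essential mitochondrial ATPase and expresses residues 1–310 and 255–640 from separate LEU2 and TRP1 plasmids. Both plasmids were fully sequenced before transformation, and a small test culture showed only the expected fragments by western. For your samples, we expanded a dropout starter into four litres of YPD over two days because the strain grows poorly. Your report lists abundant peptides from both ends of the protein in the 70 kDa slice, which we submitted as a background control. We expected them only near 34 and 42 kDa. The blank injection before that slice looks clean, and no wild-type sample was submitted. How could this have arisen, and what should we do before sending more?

The likeliest explanation is that the two plasmids recombined and restored the full-length ATPase, which at 640 residues would run at about 70 kDa. They share roughly 170 bp encoding residues 255–310, ample for recombination in yeast. YPD selects only for a working ATPase, so a cell with the rebuilt gene no longer needs both plasmids. A rare recombinant could overtake a slow strain during two days of expansion, and neither the earlier sequencing nor the small test culture would reveal that.

An SDS-resistant complex of the fragments (about 76 kDa) or contamination with wild-type yeast is less likely. The clean blank argues against column carryover, though not against transfer during gel handling.

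Before sending more, we suggest the following:

1. Blot the submitted material beside the starter and a wild type, fully reduced and denatured. A 70 kDa band enriched after expansion supports takeover.
2. Run PCR on DNA from the harvest with primers on either side of the overlap, and sequence the product. Include mixed plasmids as a control for joining during PCR, and confirm the chromosomal deletion to exclude wild-type cells.
3. Grow fresh transformants without leucine and tryptophan at every stage, including the four litres, as even one night in YPD can be too long. Allow for the slower growth, harvest in log phase after as few generations as possible, and increase the volume if you need more material. Selection can keep full-length protein undetectable, but some recombinants could retain both markers, so blot each final harvest and discard any with the 70 kDa band.
4. If recombination is confirmed and recurs under selection, recode the overlap in one plasmid with synonymous codons and avoid shared promoters and terminators.

Please treat the other slices from this batch as coming from a potentially mixed population.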